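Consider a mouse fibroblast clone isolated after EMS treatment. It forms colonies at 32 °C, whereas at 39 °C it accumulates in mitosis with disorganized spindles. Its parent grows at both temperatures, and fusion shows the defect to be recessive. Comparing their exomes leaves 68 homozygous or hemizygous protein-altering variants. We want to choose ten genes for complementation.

The customary filter selects missense changes in essential genes, but it assumes more than the screen selected for. We can derive a better one.

Let A(T) be the activity a gene supplies at temperature T, and R(T) the activity required. Growth needs A ≥ R. Isolating this clone established only that A(32) ≥ R(32) and A(39) < R(39).

Either A fell, as with a heat-labile protein, or R rose. If R(32) = 0 and R(39) > 0, then A = 0 satisfies both conditions. Hence nonsense, frameshift and canonical splice variants must stay beside missense changes and in-frame indels.

Essentiality scores usually ask whether R(37) > 0. A negative answer leaves R(39) undetermined, so it cannot count against any candidate.

Under either solution, the process that fails should depend on the damaged gene. Therefore, rank the 68 variants by roles in spindle assembly and adjacent mitotic events. Take the strongest matches first, then split the remaining places between conserved missense changes in essential genes and damaging variants regardless of essentiality.

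This argument does not say which solution is commoner. After cDNA rescue, distinguish them by making a parental knockout at 32 °C and testing it at 32, 37 and 39 °C, with and without re-expression.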